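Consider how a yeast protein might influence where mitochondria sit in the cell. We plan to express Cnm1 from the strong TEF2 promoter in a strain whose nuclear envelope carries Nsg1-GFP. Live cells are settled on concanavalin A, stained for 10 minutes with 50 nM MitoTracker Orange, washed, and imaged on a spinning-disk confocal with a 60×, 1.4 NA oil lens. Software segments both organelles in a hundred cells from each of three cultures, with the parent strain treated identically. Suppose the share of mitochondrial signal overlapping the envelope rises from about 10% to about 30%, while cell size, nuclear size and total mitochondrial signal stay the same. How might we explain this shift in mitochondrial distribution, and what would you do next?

Let's start with what overlap measures: mitochondrial dye within roughly 200 to 300 nm of the envelope laterally, and further axially. Without any tether, we would still get chance overlap, which contributes to the parent's 10%. Could crowding triple it? We would need a substantial change in geometry, yet cell size, nuclear size and mitochondrial signal are unchanged.

Could the dye fool us? MitoTracker uptake depends on membrane potential, but at constant total signal, perinuclear mitochondria would have to brighten about threefold while the others dimmed. That is much less likely than redistribution. Our labels also do not bind each other, and both strains receive the same handling.

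So we read this as a real shift of mitochondria towards the nucleus, most simply because extra Cnm1 tethers them to the envelope. Light microscopy shows proximity, so direct tethering remains our hypothesis.

Next we would use electron microscopy to look for more extensive membrane apposition, at gaps of roughly 10 to 30 nm, and localise tagged Cnm1 to see whether it concentrates there. We would then delete CNM1, and repeat the overexpression without candidate mitochondrial partners such as Tom70. Losing the shift with a partner would support a physical bridge.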